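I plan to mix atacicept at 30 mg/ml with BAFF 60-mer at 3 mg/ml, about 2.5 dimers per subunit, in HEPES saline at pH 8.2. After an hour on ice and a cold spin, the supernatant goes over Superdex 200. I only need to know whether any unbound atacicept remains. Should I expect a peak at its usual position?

Best answer: Detection is the usual concern, but at your concentration even a small unbound share gives ample UV signal.

You are judging a mixture from one fraction, which misleads if the thing sought collects in another. Harvesting only the gel dome of an adrenal tumour culture, for instance, misses the organoids growing outside it.

Your complex will indeed largely precipitate on ice. Anyone wanting those particles should redissolve the pellet and run the column at room temperature. But you want free receptor, which stays in the supernatant, and you are supplying more than BAFF can bind. Losing the complex cannot change your yes to a no. Run it as planned, and expect a large peak matching atacicept alone.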